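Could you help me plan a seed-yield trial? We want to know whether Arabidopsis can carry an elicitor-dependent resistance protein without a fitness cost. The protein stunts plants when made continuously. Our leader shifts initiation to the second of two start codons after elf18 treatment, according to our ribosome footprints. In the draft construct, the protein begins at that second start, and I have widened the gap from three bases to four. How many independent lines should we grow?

Revise the cassette before choosing line numbers, or you may just measure the cost of leak. Ribosomes that miss the first start will make your protein despite the frameshift. Give that start a strong, adenine-rich Kozak context and also add 15 spacer nucleotides, bringing your gap to 19. Neither is dependable alone. Keep the full leader, but don't assume induction needs the native context or downstream coding sequence. Since support is limited to one leader, immunoblot mock and elicited stable lines, then take several tightly controlled, inducible ones into the yield trial.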